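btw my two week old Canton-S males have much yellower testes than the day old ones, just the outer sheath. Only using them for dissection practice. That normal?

Yes, that's normal. The outer layer of the testis sheath is made of pigment cells, which accumulate yellow pigment as the male ages. Canton-S testes are pale around eclosion and distinctly yellow by two weeks, and the covering of the seminal vesicles colors up too.

They're good for practice, since the yellow coils are easy to tell from the gut and the translucent accessory glands. Try some young or white-eyed males before your real experiment, though. The color depends on eye pigment genes, so white mutant testes stay nearly colorless and are much easier to find against a black background.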